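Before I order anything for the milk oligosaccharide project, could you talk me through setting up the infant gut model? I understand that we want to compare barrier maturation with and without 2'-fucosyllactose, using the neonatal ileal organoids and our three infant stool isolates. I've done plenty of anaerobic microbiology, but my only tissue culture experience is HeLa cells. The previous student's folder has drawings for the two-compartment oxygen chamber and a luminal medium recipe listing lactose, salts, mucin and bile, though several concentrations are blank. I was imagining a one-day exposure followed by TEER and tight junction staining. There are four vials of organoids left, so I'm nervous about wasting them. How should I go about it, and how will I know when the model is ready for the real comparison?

Start by banking the organoids, then pilot the chamber, luminal medium and bacteria together. Thaw one vial with an experienced colleague, using matrix domes, organoid growth medium and 10 µM Y-27632 for the first two days. Split about 1:3 weekly and freeze at least ten vials.

Seed roughly 200,000 cells per collagen IV coated 6.5 mm insert. Allow about a week for confluence, then three to five days for differentiation. Meanwhile, check that the chamber keeps the top anoxic and the bottom oxygenated.

The incomplete recipe is your biggest risk, so ask the previous student for it. Otherwise, start with isotonic buffered salts near pH 6.5, 10 mM lactose and 0.1% mucin. Compare against ordinary medium, inside and outside the chamber. Titrate bile salts from zero to 1 mM in the chamber, with and without the isolates, each at about one bacterium per cell, without antibiotics. Under low oxygen, bile and bacteria can each damage a monolayer alone yet spare it together. That may not hold for neonatal ileum, but don't reject a dose on bacteria-free wells alone.

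You're ready when, across three runs, monolayers with both bile and bacteria retain roughly 80% of their TEER and 90% viability, and the isolates survive without overgrowing. Allow two to three months.

For the comparison, test 2 g/L 2'-fucosyllactose against matched extra lactose, with and without bacteria, recording pH alongside TEER and ZO-1 staining. If bile injures the bacteria-free wells, test the sugar's direct effect without bile. One day captures an acute response, so for maturation I'd supply the sugar throughout differentiation and add bacteria for the final day.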